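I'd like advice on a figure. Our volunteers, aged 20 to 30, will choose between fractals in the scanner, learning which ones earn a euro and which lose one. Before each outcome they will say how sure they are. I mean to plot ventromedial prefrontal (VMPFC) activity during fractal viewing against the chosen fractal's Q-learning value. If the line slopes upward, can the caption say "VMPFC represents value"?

That slope alone won't support it. Sureness climbs with chosen value, and among young adults rating it during monetary gain and loss learning, it outpredicts fitted value in VMPFC at viewing.

Enter both as modulators of the same viewing regressor, with serial orthogonalisation disabled. Standardise each within participant and run, across both outcome types. In an independently defined mask, test each coefficient against zero and compare them with a paired t-test. A win for sureness still allows that VMPFC codes value. Write "value beyond confidence" only if value remains significant.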